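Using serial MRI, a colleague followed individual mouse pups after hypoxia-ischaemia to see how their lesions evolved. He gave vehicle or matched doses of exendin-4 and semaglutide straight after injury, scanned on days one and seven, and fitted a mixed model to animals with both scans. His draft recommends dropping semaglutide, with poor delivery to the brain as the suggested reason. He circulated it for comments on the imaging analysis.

The scans cannot support that explanation, because lesion volume reflects everything the drug did to the animal. Semaglutide can push injured mouse pups into hypoglycaemia within about half an hour, lasting into the next day, at a dose that spares pups given exendin-4. Any added damage would already be developing before his first scan, so following each pup over time does not control for it. Requiring two scans also hides the deaths that this dose may cause.

He should first account for every missing animal by treatment. In a new injured cohort, he should check glucose in each group before dosing, then at 30 minutes, 2 hours and 24 hours, sampling before scan anaesthesia, which can itself shift glucose. If it falls, he should image pups given vehicle, his original dose or a lower single dose, such as 0.25 µg/g, each with and without oral glucose. He can start with 2 mg/g and confirm recovery by meter.

Evidence for masking remains sparse, so this is a real test. Semaglutide can raise brain cAMP in uninjured pups, however, so poor delivery should not be assumed.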